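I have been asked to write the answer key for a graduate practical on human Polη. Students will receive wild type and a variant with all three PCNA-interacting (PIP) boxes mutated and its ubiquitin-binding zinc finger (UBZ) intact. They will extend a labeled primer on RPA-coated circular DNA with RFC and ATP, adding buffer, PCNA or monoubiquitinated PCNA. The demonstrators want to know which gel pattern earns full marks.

I should give full marks when the variant extends less in both clamp lanes than in its buffer lane. Wild type should rise with PCNA and rise further with the ubiquitinated form.

My first instinct was to write "unchanged with PCNA, partly rescued by ubiquitin," but that would penalize correct work. RFC puts a ring on the DNA, which apparently makes the primer end harder to reach. The internal boxes, PIP1 and PIP3, overcome this, and the variant has neither. Its UBZ cannot stimulate extension without at least one PIP box.

I will have students measure the fraction of primers extended past a fixed length, then divide each clamp value by the same protein's buffer value. Both variant ratios should fall below one. Equal lanes should send them to check saturation and, using wild type, clamp loading. Stimulation suggests swapped tubes or a contaminating polymerase.

The evidence is limited and qualitative, so I will grade on direction. I will also rehearse with our reagents, making sure the buffer lane is strong enough to show a drop.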